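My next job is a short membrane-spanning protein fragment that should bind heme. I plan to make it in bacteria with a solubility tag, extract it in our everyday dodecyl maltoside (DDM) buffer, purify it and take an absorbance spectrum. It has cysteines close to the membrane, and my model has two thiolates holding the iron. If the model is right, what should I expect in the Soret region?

Two thiolates should give a split band, near 370 and 450 nm, provided the site survives my purification. I could have the right model and still see one peak. Transferrin receptor residues 1–100 fused to maltose-binding protein give the split band when prepared in Triton X-100, yet give a peak near 385 nm with a shoulder near 455 nm in DDM at double the percentage. Some other fragments look alike in both, so for mine this is a risk to check.

That means dividing one membrane batch. Half gets 1% Triton for extraction and 0.1% afterward, and half gets 2% DDM and then 0.2%. I need fresh Triton, kept dark at 4 °C, since peroxides alter heme spectra. I also need to exclude imidazole, which displaces cysteine ligands. I'll blank each sample with its own buffer and overlay the shapes.

If they agree, I'll stay with DDM for convenience. If just one recipe gives the split band on repeated preparations, I won't call that the native state, but I will purify wild type and cysteine mutants together with that exact recipe and report both wild-type traces.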